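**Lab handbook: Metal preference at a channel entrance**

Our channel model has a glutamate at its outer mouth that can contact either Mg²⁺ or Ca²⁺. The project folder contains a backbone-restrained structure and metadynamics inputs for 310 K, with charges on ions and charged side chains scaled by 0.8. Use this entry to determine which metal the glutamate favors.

1. Give each metal its own factor, initially 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Leaving both at 0.8 can weaken calcium binding enough to favor magnesium spuriously by about 3 kJ/mol. Scale the partner equally and preserve neutrality.
2. Run acetate first, because its affinities have been measured. Bias water coordination alongside ion–carbon distance, since dehydration is slow.
3. Convert reweighted populations to standard free energies, including volume and activity corrections, so they are comparable with experiment. Vary the 0.4 nm bound cutoff, which omits solvent-shared pairs.
4. Adjust the factors if results fall outside −7.3 to −3.4 kJ/mol for Mg²⁺ or −6.8 to −2.5 for Ca²⁺. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively, to protect the geometry.
5. Simulate the channel in two backbone conformations, because site width can change the preference.
6. Report channel and acetate selectivities together, crediting the glutamate site only with a clear excess. The 0.85 value rests on acetate alone, and differences of 1–2 kJ/mol remain unresolved.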